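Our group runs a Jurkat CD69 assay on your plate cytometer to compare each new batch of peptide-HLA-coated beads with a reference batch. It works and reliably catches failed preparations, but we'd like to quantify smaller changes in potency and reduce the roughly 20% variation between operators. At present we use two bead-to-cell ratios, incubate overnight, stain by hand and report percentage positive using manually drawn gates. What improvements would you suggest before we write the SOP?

The biggest improvement would be to replace the two ratios with a full dose response and report potency relative to the reference on the same plate. This reveals small shifts and cancels much of the variation between operators and days. Start with eight twofold or threefold dilutions from about 10 beads per cell, in duplicate or triplicate, with 50,000 cells per well. Adjust the range to cover both plateaus, fit four-parameter curves, check that they are parallel and report the EC50 ratio with its confidence interval.

Next, find out where the 20% arises by having everyone gate the same files. If the spread persists, gating is the main source. Either way, use a locked template that excludes beads, dead cells and doublets, with the CD69 threshold set by rule, such as the 99th percentile of unstimulated cells. Collect at least 5,000 live cells and record median fluorescence too, then choose the more precise readout during validation.

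Bead delivery is the other likely source. Count each stock, since counting errors become potency errors, and resuspend immediately before every transfer. Use a multichannel pipette, a titrated antibody master mix and fixed staining and wash steps. Fill edge wells with medium and vary sample positions between runs.

Test a shorter incubation too, since CD69 builds towards a plateau and a slightly weaker batch may catch up overnight. Whether this helps with your beads needs checking, so run the reference and a lightly coated batch at 2, 4, 6 and 20 hours. Specify the time that separates them most reproducibly, with a tight tolerance if the signal is still rising.

Bank the Jurkats and define a passage limit and culture density, typically 0.2 to 1 million per mL. Thaw-and-use aliquots are worth validating if the assay runs infrequently. Include cells alone and irrelevant peptide-HLA beads, and run cytometer QC beads each day.

Before fixing acceptance limits, have two or three operators test the reference as an unknown at 50, 70, 100, 140 and 200% of its nominal concentration on three days. That shows the smallest change you can reliably detect, and a between-run CV of 10 to 15% is a reasonable goal. Finally, chart the reference EC50 over time and overlap old and new reference lots, because a deteriorating reference makes every new batch look better.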